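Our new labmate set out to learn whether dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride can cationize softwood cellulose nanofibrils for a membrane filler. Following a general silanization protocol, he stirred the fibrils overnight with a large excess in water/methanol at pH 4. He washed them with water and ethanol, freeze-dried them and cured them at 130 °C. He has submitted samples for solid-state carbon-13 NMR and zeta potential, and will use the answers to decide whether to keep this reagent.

A quick verdict from these samples would probably reject a usable reagent. They are likely to look like untreated cellulose, because silane applied at pH 4 can wash out completely ahead of the cure. Slow condensation in mild acid is the probable reason, and a large excess does not overcome it.

A fair test needs pH 8. He should let the silane stand with stirring in water at that pH for two hours, using about 60 mmol per gram of cellulose. Next he should add the methanolic fibril dispersion, aiming for two parts water to one of methanol, restore pH 8 and stir for a full day without heating. Water washing, freeze-drying and one to three hours in his oven complete the preparation.

His decision should rest on an ethanol-washed portion of that batch. Alkyl signals at 12–33 ppm and a positive zeta potential, both absent from untreated fibrils, would show durable uptake, though not necessarily covalent grafting. Some coarse particles are likely at this pH, so he should take electron micrographs before casting membranes.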